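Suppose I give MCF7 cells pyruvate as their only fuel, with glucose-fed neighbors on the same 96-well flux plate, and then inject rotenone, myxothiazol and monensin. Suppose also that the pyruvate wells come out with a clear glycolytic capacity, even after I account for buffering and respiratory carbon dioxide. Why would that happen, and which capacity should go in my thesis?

This is a known behavior of MCF7 cells on pyruvate or glutamine. Acidification remains after those drugs, and the calculation books it as glycolysis, at around a sixth of the glucose value. The cause is unsettled. Overestimated or non-glycolytic acidification is one untested idea, and real glycolysis from leftover glycogen is also possible.

Measure the signal using 2 mM glutamine wells alongside 10 mM glucose wells and cell-free blanks. Starve for 25 minutes, feed, inject both inhibitors at 1 µM each, and finish with 100 µM monensin.

If the sugar-free wells are clearly above the blanks, put their value in your thesis. Then tabulate glycolytic capacity, total capacity and flexibility before and after taking it off. Treat the second set as a what-if, because removing real glycolysis would understate capacity.

Where your argument depends on the choice, or on an absolute value, assay lactate in glucose and glutamine wells over the same post-drug window as proton production. Exclude acid that clearly outruns lactate, and retain the original value wherever the two are about equal.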